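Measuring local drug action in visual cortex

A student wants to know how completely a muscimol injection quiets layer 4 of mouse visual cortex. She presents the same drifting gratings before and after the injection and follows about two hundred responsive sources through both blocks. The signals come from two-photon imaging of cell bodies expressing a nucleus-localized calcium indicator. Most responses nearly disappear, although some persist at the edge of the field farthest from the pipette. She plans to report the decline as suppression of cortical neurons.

Report the decline as cortical suppression, as planned. Register both imaging blocks, keep cells that stayed in focus, and subtract background fluorescence. For each responsive cell, divide the mean evoked response after injection by the response before, and plot this ratio against distance from the pipette. Describe it as a calcium response, since sparse spikes can go undetected.

More care is needed when the sources are spike clusters from a dense extracellular probe. Some of those can be thalamocortical axons, which may lose roughly four fifths of their firing under cortical muscimol and so pass for local cells. They are recognized by a slow, widespread second waveform peak and continued firing among nearly silent neighbors, then confirmed by thalamic silencing. Laboratories differ on this axonal decline, so anyone using such probes should check it in their own preparation.

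Here, each source is a visible nucleus in the cortex. Thalamic neurons have their nuclei in the thalamus, so their axons are not among the measured cells. The responses persisting at the edge belong to cortical cells that probably received less drug.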